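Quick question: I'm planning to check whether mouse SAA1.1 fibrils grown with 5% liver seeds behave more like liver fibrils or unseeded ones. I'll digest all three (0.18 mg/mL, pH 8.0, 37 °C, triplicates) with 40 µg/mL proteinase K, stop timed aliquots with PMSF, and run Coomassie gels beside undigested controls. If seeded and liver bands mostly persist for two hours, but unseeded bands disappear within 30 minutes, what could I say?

I first ask what the seeded sample contains that the unseeded one lacks, apart from a potentially different structure. The liver seeds could survive digestion themselves, but they contribute only about 9 µg/mL of the 180 µg/mL total. That could leave a faint band, but it cannot explain most of the starting band persisting. Accompanying tissue components are also diluted about twentyfold, so they are unlikely to disable 40 µg/mL proteinase K, which is a generous dose.

Equal protein also needn't mean equal fibril content. If the unseeded preparation were largely soluble SAA, it would disappear quickly whatever the stability of its fibrils. However, SAA1.1 readily forms fibrils unaided, and conversion would have to be very poor for resistant fibrils to leave no visible band. Comparing pellet and supernatant before digestion would document that. The undigested controls then account for differences in loading and staining.

Could the contrast be peculiar to proteinase K? It cleaves broadly, and the seeded and unseeded fibrils are made of the same recombinant sequence, so sequence preference largely cancels. What differs is access to those sites, through folding, packing or stability. Another enzyme could give a different margin, but that wouldn't undo the resemblance you are testing, and disappearance within 30 minutes against persistence for two hours is a large difference.

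I would say that the seeded fibrils resemble liver fibrils in their proteinase K resistance and are much more resistant than unseeded fibrils under these conditions. Because far more protein survives than was added as seed, the recombinant protein has acquired that resistance. This supports the seeds passing on a liver-like structure, although digestion alone doesn't establish an identical atomic fold.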